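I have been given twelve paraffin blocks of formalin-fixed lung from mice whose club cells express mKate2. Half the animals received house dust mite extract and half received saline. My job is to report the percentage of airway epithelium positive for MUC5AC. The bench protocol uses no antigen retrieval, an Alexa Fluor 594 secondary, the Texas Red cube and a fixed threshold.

Most people would follow the protocol, trusting that embedding had killed the reporter. But mKate2 can still fluoresce after formalin, wax and dewaxing, and that cube collects it along with Alexa Fluor 594. I would be measuring mucin plus bright club cells, minus their overlap. With so many club cells, the answer could be several times too high.

So before staining, I will dewax and rehydrate a section, mount it in DAPI alone and photograph every channel. I also need reporter-negative lung with matching treatment, processing, exposure and display settings. Filled club cell bodies seen only in the reporter lung would indicate surviving mKate2. The evidence for survival is qualitative, so I cannot predict its brightness in our blocks.

I will switch MUC5AC to Alexa Fluor 647, excited near 640 nm, and check specificity on reporter-negative lung. My threshold must leave almost no area in that channel on the DAPI-only reporter section. Simply raising the Texas Red threshold would not separate two similarly bright signals.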